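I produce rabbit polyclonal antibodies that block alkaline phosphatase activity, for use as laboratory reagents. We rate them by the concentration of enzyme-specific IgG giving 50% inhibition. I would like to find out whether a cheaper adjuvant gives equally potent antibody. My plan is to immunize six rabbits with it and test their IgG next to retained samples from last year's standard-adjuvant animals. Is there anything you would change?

Add a fresh standard-adjuvant group, randomizing one batch of rabbits among both adjuvants and negative controls, and immunizing and bleeding them together. Potency per microgram can differ two- to threefold between identically immunized cohorts, and retesting retained samples leaves that difference intact. Evidence is sparse and may not extend to your enzyme. Compare only the concurrent groups, using the geometric mean potency ratio and its confidence interval. Check the retained samples against their old values for drift and, if they agree, against the fresh standard group for cohort or lot effects.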